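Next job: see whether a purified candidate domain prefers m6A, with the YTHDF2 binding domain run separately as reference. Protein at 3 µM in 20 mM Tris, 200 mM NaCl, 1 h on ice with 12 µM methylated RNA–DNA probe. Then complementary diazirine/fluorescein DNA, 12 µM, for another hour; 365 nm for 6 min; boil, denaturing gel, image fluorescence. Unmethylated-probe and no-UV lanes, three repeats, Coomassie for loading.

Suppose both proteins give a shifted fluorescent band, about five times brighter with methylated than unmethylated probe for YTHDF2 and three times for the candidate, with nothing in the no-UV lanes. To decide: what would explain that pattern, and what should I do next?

A fluorescent band that survives boiling and requires UV tells me the capture strand has become covalently attached to protein. That strand is identical in both lanes, so with equal loading, the difference should come from the RNA recruiting the protein.

I do wonder about saturation, since 12 µM probe is high relative to the roughly micromolar or tighter binding expected for YTHDF2. If both probes saturated the protein, though, their bands would look alike, and they don't. Partial saturation would compress a preference rather than create one, so it only limits how I compare the ratios.

Could methylation change crosslinking efficiency without changing binding? It would have to triple the yield at equal occupancy. An altered binding pose could do that, but the diazirine sits on a separate, unchanged strand, and YTHDF2 behaves as expected, so I think it less likely than increased occupancy.

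My reading is that the candidate binds directly and prefers m6A in this sequence, with the weaker unmethylated band reflecting ordinary nucleic acid affinity or background labelling. I wouldn't treat threefold and fivefold as affinity ratios or use them to rank the proteins. Next I would compete the labelling with unlabelled methylated and unmethylated RNA, expecting the methylated version to compete at lower concentrations. Then I would measure both dissociation constants by fluorescence anisotropy or calorimetry, using RNA without the DNA handle and keeping YTHDF2 as the reference.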